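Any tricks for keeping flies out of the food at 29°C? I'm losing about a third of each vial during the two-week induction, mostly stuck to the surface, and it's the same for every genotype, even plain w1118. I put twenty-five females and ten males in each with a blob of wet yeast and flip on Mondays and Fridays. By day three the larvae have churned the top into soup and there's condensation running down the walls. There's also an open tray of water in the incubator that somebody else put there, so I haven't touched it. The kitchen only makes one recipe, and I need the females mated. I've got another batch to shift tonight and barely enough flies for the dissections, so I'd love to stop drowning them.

Flip every two days and split the flies into smaller groups. The larvae are making the soup, and at 29°C a gap of three or four days gives them time to do it. Monday, Wednesday and Friday is usually workable, but your vials are liquid by day three, so add a weekend flip for this precious batch.

Tonight, put ten to twelve females and three or four males in each vial, which is plenty to keep them mated. Replace the wet yeast with a few grains of dry yeast, since the paste is sticky and boosts egg laying. Do the same for every genotype, and note the change, because diet affects the gut. Let the vials warm up and dry for a few hours under gauze before use, and wipe away any droplets, as cold food sweats in the incubator.

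Push a folded strip of filter paper into the food to soak up liquid and give the flies a dry perch. If you sort on CO2, leave the vials on their sides until everyone is walking, and do later flips without anaesthetic, tapping gently. Use breathable cotton or foam plugs and an open rack with some space between vials.

Leave the water tray for tonight, since someone may depend on it and food dries quickly at 29°C. Put a hygrometer beside your vials, aiming for about 50 to 65%. If it reads much over 70%, or fresh vials without larvae fog up, ask the owner about partly covering the tray. Check the shelf temperature too, as flies cope badly above 30°C.

Look at the vials after 48 hours, when the surface should still be firm and the walls clear. If it's already softening, flip daily and keep the vials on their sides. As a last resort, remove the males after two or three days together, in all groups alike. The females will stay mated, although the effects of mating fade over the fortnight.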